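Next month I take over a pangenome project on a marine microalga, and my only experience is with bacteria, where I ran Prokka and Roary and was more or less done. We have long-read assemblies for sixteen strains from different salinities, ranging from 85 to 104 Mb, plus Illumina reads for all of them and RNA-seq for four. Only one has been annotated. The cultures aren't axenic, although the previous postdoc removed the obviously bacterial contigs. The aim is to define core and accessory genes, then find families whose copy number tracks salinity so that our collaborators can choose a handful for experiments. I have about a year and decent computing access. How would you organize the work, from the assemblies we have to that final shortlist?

I'd reannotate all sixteen identically and use OrthoFinder, since Prokka and Roary don't suit eukaryotes.

Spend two months on the assemblies. Check contamination with BlobToolKit, completeness with BUSCO, and ploidy and retained haplotigs with Illumina k-mers, because that size range could be partly artifact. Screen every strain for large integrated DNA viruses, whose host-like genes can mimic family expansions, even with introns and normal depth.

Allow four months for soft-masking with RepeatModeler and RepeatMasker, then BRAKER3 with the same pooled RNA-seq and proteins throughout.

Over the next three, cluster the longest isoforms, calling families in all sixteen core, fifteen soft-core and the rest accessory. Verify absences with miniprot and copy numbers with read depth. Where near-identical copies share flanks, identify the repeated unit and count those inside viral elements separately.

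Finally, test copy number against salinity by phylogenetic regression with FDR correction. Sixteen strains give little power, so shortlist five to ten manually inspected, expressed families with large changes repeated across independent lineages.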